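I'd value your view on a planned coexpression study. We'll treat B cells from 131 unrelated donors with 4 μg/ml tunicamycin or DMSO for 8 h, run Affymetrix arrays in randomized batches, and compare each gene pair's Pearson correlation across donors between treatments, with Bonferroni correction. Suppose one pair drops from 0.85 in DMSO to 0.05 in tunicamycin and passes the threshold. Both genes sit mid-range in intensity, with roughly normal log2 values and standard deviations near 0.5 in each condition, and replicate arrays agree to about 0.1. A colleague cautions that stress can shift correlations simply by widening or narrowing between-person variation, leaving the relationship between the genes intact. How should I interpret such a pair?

Let's write down what Pearson correlation responds to: covariance divided by the product of the two standard deviations. Your colleague's mechanism is real, because shrinking the shared variation against fixed scatter lowers correlation without changing the slope.

So what would we see if the relationship were intact? In DMSO, we have a slope of about 0.85 and residual scatter of about 0.26. Holding those fixed, we reach a correlation of 0.05 only if the predictor gene's standard deviation collapses to roughly 0.015. We actually have 0.5 in both conditions, so changed spread cannot explain it.

Could the arrays be hiding the relationship? Fluorescence compresses near background and saturation, but both genes are mid-range. Noise of 0.1 contributes about 0.01 of a total variance of 0.25, reducing correlations by only about 4%. The roughly normal values also argue against a few outliers driving either result.

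We should read this pair as a real loss of linear coexpression under tunicamycin, with covariance falling from about 0.21 to 0.01. Donors vary as much as before, but one gene's level no longer tracks the other's. That suggests their variation has different sources under stress, though it doesn't show that either directly regulates the other.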